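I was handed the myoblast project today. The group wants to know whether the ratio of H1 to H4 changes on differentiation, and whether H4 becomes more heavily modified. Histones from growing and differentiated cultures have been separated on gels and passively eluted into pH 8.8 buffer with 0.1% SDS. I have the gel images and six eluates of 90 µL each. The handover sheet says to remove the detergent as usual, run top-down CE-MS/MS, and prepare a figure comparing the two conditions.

I must precipitate these with about 25% trichloroacetic acid (TCA). Our usual acetone precipitation could erase H1 and favor H4, wrecking the ratio. It could also add +98 Da satellites that I might count as modified H4. Base probably turns acetone into reactive condensation products, and working colder or faster is no dependable cure.

Each tube gets 30 µL of 100% (w/v) TCA dropwise, mixing, 30 minutes on ice, and 10 minutes at 10,000 × g. Once the pellet is acidic, I can wash it twice with 500 µL of ice-cold acetone, spinning for 5 minutes at 16,000 × g. All spins are at 4 °C. I will air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry before adding 50 mM ammonium acetate, pH 9.

TCA itself favors H1, so I must divide each family's amount by its recovery before taking ratios. A five-histone standard at matching load will supply those recoveries. Since support for this procedure is thin, I will also check that standard for new satellites before committing the samples.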